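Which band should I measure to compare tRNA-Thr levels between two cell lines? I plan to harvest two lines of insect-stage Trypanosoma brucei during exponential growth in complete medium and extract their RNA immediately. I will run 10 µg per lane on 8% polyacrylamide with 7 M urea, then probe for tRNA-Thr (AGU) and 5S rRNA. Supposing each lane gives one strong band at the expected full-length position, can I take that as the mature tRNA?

Measure that main band in each lane and divide it by the lane's 5S rRNA signal, subtracting local background from both. Use an unsaturated exposure, and compare the ratios across independent cultures of each line.

There is a case in which naming tRNA-Thr bands by position goes wrong on this gel. When insect-stage T. brucei is starved, the tRNA loses its 3′ CCA tail, and the tailless form runs as a separate band above the intact one, even though it is three nucleotides shorter. Anyone facing that doublet has to ask which band carries the tail before assigning names.

Your cells, however, will be growing exponentially in complete medium and will go straight into extraction. Fed cells lack the starvation-induced upper band, and your single strong band leaves no close pair to put in order. A ligation test of the 3′ ends would add work without changing this comparison.

Go ahead and read the main full-length band as mature tRNA-Thr, and report its normalized level in the two lines.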